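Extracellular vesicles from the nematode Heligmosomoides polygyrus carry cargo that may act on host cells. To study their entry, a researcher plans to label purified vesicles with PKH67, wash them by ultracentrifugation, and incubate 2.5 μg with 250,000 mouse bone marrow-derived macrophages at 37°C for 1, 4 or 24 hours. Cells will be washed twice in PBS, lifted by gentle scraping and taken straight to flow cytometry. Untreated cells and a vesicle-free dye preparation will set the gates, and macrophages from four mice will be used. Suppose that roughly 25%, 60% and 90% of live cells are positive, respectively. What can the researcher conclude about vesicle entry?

My first concern is that the cytometer counts vesicles stuck to the surface along with those inside, and neither PBS nor scraping will reliably strip them. For that to overturn the interpretation, though, most bound vesicles would have to stay outside for hours. Macrophages at 37°C internalise the equivalent of their whole surface in roughly half an hour to an hour, and typically engulf small bound particles within minutes to tens of minutes. Against incubations of 4 and 24 hours, I expect the accumulated internal pool to dominate. Surface signal could contribute appreciably at 1 hour.

I also wonder about dye aggregates, but the vesicle-free preparation addresses those, provided it goes through the same processing. As for supply, 2.5 μg is very roughly a billion or more vesicles, or thousands per cell, so there is ample material to label most cells. The percentage necessarily flattens near 100%, so I wouldn't read that as uptake slowing.

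I would conclude that the macrophages progressively take up vesicle material, with most positive by 4 hours and about 90% by 24 hours. The 25% at 1 hour may somewhat overstate entry, which trypan blue quenching could refine. These data do not establish the route of entry or delivery of cargo to the cytosol.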